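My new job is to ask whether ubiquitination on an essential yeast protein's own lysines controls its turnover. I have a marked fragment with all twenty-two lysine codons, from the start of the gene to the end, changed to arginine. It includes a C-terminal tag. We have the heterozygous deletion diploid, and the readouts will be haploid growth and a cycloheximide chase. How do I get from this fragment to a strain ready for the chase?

The claim will rest on a long series of separate edits all being present, yet the obvious route installs them in a nucleus that also contains the unedited version. Under those conditions some edits can be erased while the marker goes in perfectly. The intact version probably serves as a template for recombination or repair, though the mechanism isn't established.

For me, that version is the diploid's remaining good gene, and each erased edit restores a lysine. One could be enough to carry a ubiquitin chain. I might see normal growth and normal turnover, and set off after some lysine-independent pathway that doesn't exist. Seeing the tag on a blot wouldn't vouch for codons at the other end.

I can still integrate and sporulate, but swapping markers and getting the right PCR junctions won't prove that the whole allele survived. Before any chase, I'll amplify the complete gene from the final haploids, drawn from several independent transformants, and confirm all twenty-two arginines. The sequence of the input DNA can't substitute for that. Should the same lysines keep returning, I won't take that as evidence of their importance. I'll put the full allele, with its native promoter, on a centromeric plasmid, recover spores with both plasmid and deletion, and sequence again. The control will be tagged wild type on the same vector.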